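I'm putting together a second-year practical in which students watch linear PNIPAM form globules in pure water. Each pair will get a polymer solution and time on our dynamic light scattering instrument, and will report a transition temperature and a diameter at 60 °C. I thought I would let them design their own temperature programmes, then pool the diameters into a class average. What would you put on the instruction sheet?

Prescribe the heating. Free PNIPAM in water makes larger globules when taken slowly through its transition, so students with different programmes would be averaging different things.

Give everyone the same concentration, since that changes globule size too. Have them measure at 25 °C, heat directly to 60 °C at about 13 °C/min, equilibrate for 30 seconds and remeasure. They should then cool to 25 °C and confirm that the first distribution returns. Ask for the actual rate and whether sizes are weighted by intensity or volume. Tell them to expect growth on heating, as chains gather into globules. For the transition, set a separate run from 30 to 36 °C in 1 °C steps.

Is this sure to work? You can rely on the jump procedure in water, and on its giving smaller globules than stepping. I can't promise a particular diameter, because that depends on your concentration and the rate your holder delivers. Rehearse once to get a reference value, and print that programme on every sheet.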